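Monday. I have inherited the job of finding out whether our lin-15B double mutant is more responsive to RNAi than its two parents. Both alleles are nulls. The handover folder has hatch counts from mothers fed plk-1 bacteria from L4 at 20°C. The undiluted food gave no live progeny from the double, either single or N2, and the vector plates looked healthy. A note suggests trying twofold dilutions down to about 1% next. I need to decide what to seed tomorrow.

I should use the wide twofold series as suggested. I would crowd the mixtures between 100% and 50% if this were a clone that barely touched wild type, because then even a nearly complete mutant phenotype might sit just above a threshold and vanish at the first step. But the folder shows no live progeny from N2 either. This food is potent, and I could easily spend five gentle dilutions looking at nothing but dead eggs.

First, I will grow the plk-1 and empty-vector bacteria together in separate flasks and match their densities. Serial mixing with equal volumes of vector will give 100%, 50%, 25%, 12.5% and so on to about 0.8%. Every plate gets the same volume and induction.

Second, I will put both singles through the series, since I cannot yet tell which is more sensitive. The double goes in too if I have spare plates. I will keep the L4 start and use a fixed egg-laying period.

Third, I will pick the strongest mixture that leaves about 5–20% dead embryos in the more sensitive parent. I am only looking for an increase, so that baseline will do. If lethality jumps across that range between neighbors, I will test between them. If it never falls, I will keep diluting.

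Fourth, I will compare all three mutants on a single batch of plates, each with its own vector control. I will stay at 20°C, since synMuv B mutants can arrest at high temperatures without RNAi. If all three come out near zero or near complete lethality, I need another dose before concluding anything.

Finally, I will check any enhancement using an inherently weak clone such as myo-2. Because both alleles are null, a double that exceeds both parents in both assays would support separate pathways.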